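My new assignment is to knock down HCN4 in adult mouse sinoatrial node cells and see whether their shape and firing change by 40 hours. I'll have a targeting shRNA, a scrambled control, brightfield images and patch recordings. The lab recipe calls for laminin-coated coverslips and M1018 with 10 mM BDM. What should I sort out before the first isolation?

The BDM stands out. In that medium, even my scrambled controls can be expected to shorten and ball up by 40 hours, with a few fresh-looking exceptions to fool me. Cells given 20 µM (S)-nitro-blebbistatin hold their length and spindle form.

Since outcomes vary by lab, I'll test both drugs on shared isolations, scoring entire random fields at 0 and 40 hours for midline length, cell count and elongated cells as a share of all cells. If there's no time for that, I'll use (S)-nitro-blebbistatin for both shRNA groups and wash it off before recording.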